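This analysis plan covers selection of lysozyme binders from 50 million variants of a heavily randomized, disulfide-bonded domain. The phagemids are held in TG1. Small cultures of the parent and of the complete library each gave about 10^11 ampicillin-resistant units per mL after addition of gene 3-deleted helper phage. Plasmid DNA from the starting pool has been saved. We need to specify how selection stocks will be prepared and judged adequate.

We will prepare stocks by ordinary superinfection of TG1. Randomized domains of this kind sometimes yield several logs less phage than their parent, possibly because harmful variants reinfect producers through F pili. Such a loss would justify electroporating the pool into F-negative cells carrying helper. Here the complete library already matches the parent, so switching would add a potential bottleneck with no demonstrated benefit.

We will inoculate enough cells to cover the library many times, add helper at mid-log phase and grow overnight under the pilot conditions. Cleared supernatant will be titered on TG1, with ampicillin plates counting phagemids and kanamycin plates counting packaged helper.

Mean coverage will be calculated as titer × volume / number of clones. At the pilot yield, 1 mL supplies about 2,000 copies per clone, and this will be the first selection input. Each later stock will also be titered before use.

We will sequence the saved DNA and the packaged pool to assess diversity. Display and folding will be assessed separately, because titer establishes neither.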